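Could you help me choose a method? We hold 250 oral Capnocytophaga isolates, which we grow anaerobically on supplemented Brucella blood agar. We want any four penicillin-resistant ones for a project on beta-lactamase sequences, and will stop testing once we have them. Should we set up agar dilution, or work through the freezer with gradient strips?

You would be sorting isolates with a convenient substitute for the reference test. If a substitute tends to overlook positives, any conclusion resting on its negatives is weakened. Penicillin strips can read low in these organisms, for unknown reasons, so a survey using them probably understates resistance.

Your project, though, concludes nothing from the isolates it passes over. You need any four, and an overlooked one only means testing a few more. The known error runs towards false susceptibility, which gives you no reason to distrust a resistant reading. Use the strips in the ordinary way, keep the first four resistant isolates, and return the rest to the freezer without retesting.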